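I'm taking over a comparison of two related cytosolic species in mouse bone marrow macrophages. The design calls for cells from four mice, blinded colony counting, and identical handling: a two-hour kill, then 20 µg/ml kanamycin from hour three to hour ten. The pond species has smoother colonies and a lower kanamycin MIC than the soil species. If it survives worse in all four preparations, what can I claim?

Identical handling sounds reassuring, but one shared condition is a long exposure to something the two tolerate differently. A common treatment cancels out only when it affects both sides equally. I'd be assuming that this one affects neither because they're inside cells, and cells are constantly taking in their surroundings.

Kanamycin probably comes in with that fluid. Showing that 20 µg/ml barely kills in medium wouldn't clear it, since that dose can still lower intracellular counts over seven hours. The pond species would be hit harder in every preparation, however blind the counting. I might announce that macrophages clear it better when, left alone, both multiply alike. All I could really claim is poorer recovery in the presence of kanamycin.

I'll change the design before using any mice. Once a kill sufficient for both species is finished, each well gets three washes with warm drug-free medium. I'll collect the baseline and leave the remaining wells in complete medium with no antibiotics at all. Supernatants go onto agar straight after washing, at intermediate times and at ten hours. If those counts stay minor, the monolayers look intact, and the pond species still has the lower final-to-baseline ratio, I can call it a survival difference.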